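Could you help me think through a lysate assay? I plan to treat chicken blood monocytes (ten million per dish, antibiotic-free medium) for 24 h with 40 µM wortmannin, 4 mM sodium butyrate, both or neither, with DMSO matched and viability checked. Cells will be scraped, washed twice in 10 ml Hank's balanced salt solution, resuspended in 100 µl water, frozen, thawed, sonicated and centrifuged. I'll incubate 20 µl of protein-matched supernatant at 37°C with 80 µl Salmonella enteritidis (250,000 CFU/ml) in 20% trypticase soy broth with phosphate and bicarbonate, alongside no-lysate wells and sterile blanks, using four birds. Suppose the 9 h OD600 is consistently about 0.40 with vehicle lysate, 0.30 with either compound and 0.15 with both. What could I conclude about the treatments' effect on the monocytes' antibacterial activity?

The main alternative to a cellular response is that the compounds reach the bacteria in the lysate. If roughly 50 µl remains after each spin, two 10 ml washes dilute the medium about 40,000-fold, before further dilution during lysis and assay. Extracellular carryover is therefore negligible.

Intracellular compound deserves a separate estimate. Ten million monocytes occupy roughly 3 µl. Even if they retained the full treatment concentration, lysis in 100 µl and fivefold dilution would give about 25 µM butyrate and 0.25 µM wortmannin. Butyrate needs millimolar concentrations to inhibit Salmonella, especially in buffered broth, and readily leaves cells during washing. Wortmannin decays in medium, binds covalently to proteins and targets kinases that Salmonella lacks. Even tenfold accumulation would be unlikely to explain the result.

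The other limitation is that one OD reading cannot distinguish killing from a longer lag or slower growth. The combination's 0.15 is below both the additive prediction of 0.20 and the multiplicative prediction of about 0.23, but a modest growth delay can produce a large OD difference, so this only suggests synergy.

With comparable viability and blank-corrected readings, the supported conclusion is that each compound increases the Salmonella-inhibiting activity of soluble monocyte contents per unit protein, and that the combination increases it further. Growth at 9 h is about 25% lower with either and 63% lower with both than with vehicle lysate. Induced host defence peptides are a plausible but unproven explanation. Claims of killing would need colony counts, and claims about intact monocytes would need an intracellular survival assay.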